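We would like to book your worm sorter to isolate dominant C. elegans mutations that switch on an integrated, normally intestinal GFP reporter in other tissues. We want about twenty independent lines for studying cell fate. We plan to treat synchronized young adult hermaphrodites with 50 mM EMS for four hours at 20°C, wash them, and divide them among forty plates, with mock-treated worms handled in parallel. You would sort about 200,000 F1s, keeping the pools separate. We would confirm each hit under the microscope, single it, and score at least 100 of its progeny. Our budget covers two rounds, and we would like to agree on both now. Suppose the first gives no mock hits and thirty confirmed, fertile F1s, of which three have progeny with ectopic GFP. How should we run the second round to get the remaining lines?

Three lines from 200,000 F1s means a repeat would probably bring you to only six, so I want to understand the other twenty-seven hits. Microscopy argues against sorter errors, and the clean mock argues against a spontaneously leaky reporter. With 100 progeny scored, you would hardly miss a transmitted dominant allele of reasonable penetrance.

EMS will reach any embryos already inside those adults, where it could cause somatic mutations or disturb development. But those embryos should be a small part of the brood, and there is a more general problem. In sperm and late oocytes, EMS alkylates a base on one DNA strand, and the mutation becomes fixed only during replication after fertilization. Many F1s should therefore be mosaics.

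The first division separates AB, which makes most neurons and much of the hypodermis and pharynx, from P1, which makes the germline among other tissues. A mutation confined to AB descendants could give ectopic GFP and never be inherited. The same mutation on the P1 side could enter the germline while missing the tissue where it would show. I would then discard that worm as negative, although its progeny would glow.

Both errors arise because the mutation is fixed too late, so can we make that happen inside the parent? The damaged DNA would have to replicate before it was packaged into gametes. Adult sperm have no such opportunity, and by L4 their precursors are already entering meiosis. In an L2 larva, however, the germ cells still have several rounds of mitosis ahead. Mutations fixed there would be present in the zygote, and therefore in both the tissue that glows and the germline.

Your twenty-seven failures are probably mosaics, and treating adults again risks the same loss. For round two, I would mutagenize tightly synchronized L2 larvae, divide them among the forty plates, and sort their F1s, confirming and progeny testing the hits as planned. A mutation fixed early can be shared by siblings, so count only one line per plate as independent. The number of hits is hard to predict, but a much higher proportion should give you heritable lines.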